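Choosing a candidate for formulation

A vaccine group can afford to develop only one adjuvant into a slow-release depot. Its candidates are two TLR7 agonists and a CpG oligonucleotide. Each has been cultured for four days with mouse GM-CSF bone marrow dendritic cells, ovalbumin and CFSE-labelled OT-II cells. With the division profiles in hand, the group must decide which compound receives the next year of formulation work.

These profiles mix stimulation with suppression, because such agonists induce both nitric oxide and prostaglandin E2 (PGE2). Blocking nitric oxide synthase alone rescues little. Repeat the cultures with solvent, 40 μM L-NMMA, 10 μM indomethacin to block cyclooxygenase, and both drugs, dividing each response by its arm's antigen-only response.

The strongest rescued response need not identify the best adjuvant. Weaker suppression and lower nitrite and PGE2 without inhibitors may better predict expansion in animals. Evidence for that link is thin, so compare candidates in mice around day eleven before funding formulation.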